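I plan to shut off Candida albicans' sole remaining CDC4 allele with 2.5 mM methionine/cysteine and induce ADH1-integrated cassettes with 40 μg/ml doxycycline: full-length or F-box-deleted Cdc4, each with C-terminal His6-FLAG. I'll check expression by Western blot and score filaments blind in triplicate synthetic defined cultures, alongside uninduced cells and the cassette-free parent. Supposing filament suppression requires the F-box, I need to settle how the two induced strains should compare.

I'll start with what each strain has left once methionine and cysteine repress the native allele. Losing Cdc4 makes C. albicans filamentous, so the cassette has to supply the activity that keeps cells in the yeast form. The F-box links Cdc4 to Skp1 and the rest of the SCF ligase, and without it the protein may bind substrates but cannot deliver them for ubiquitination.

What else differs between my two induced strains? They share the locus, marker, tag and medium, but their protein levels need not match. F-box proteins often promote their own turnover, so the deletion may accumulate to a higher level. That would not let it rescue a function that requires the F-box. It could compete with residual native Cdc4 and increase filamentation somewhat, but that would widen the expected difference. I would only be misled if the deletion protein were scarce or absent, which my Western will reveal.

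I also wonder whether doxycycline's side effects really cancel. At 40 μg/ml it can bind iron and affect fungal physiology, and the uninduced cells don't experience that. However, both induced strains get the same dose, and it would have to override Cdc4's strong effect on morphology to erase the contrast. That is unlikely at a usual induction dose, and the parent with and without doxycycline will show any direct effect. The shared tag is less certain to cancel, since it could impair the only protein capable of rescue, but a small terminal tag is unlikely to abolish activity.

I therefore expect the induced full-length strain to be mostly yeast-form, with far fewer filaments, although rescue may be incomplete. The induced F-box-deleted strain should stay filamentous, resembling the repressed parent and repressed, uninduced cells. With both proteins detected, that result supports a requirement for the F-box.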